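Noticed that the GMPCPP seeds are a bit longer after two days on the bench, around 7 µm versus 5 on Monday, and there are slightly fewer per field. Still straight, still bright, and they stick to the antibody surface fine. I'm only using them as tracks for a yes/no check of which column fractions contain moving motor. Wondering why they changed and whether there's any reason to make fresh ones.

There's no reason to make fresh ones. Straight, bright seeds that stick well are all you need for a yes/no motility check, and the extra length gives you slightly more track to see movement on.

The likeliest explanation is end-to-end annealing. GMPCPP microtubules are very stable, and when they sit in solution their ends meet and join, giving fewer, longer ones. Some tubulin may also redistribute, with the shortest seeds slowly disappearing as the released subunits add to the survivors. Both are ordinary at room temperature, and a shift from 5 to 7 µm over two days is unremarkable. The count per field also varies with mixing and with how long you let them bind, so I wouldn't read much into a small drop.

Keep them at room temperature in the dark, with the tube tightly closed, and don't put them on ice or in the fridge, because cold depolymerizes them. Flick the tube gently before taking a sample. If the fields get sparse, dilute them less or let them bind for a few more minutes.

For the screen, include one lane of the column load or a motor you know moves, so that a blank fraction really means no activity. Salt is more likely to give you a false negative than seed age is, since high-salt fractions weaken motor binding. Diluting each about tenfold or more into motility buffer with 1 mM ATP usually takes care of that, and a peak fraction may need much more dilution before you can see individual runs.

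I'd replace the seeds only when they become too scarce to find easily, form tangles, or stop supporting movement of your positive control. They will probably see you through the rest of the week.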